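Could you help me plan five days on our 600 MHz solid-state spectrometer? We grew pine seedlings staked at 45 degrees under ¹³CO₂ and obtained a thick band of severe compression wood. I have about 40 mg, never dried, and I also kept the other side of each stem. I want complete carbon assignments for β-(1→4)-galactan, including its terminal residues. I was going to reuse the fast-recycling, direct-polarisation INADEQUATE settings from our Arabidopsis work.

I would spend the time on cross-polarisation proton-driven spin diffusion (CP-PDSD), and give half of it to the opposite wood you saved. Your Arabidopsis settings select mobile chains. Compression wood holds comparatively little water even when never dried, and its galactan is less mobile and more disordered. The resulting broad lines overlap cellulose. With either kind of polarisation, INADEQUATE is likely to give you little beyond backbone C3 and C4 and terminal C4 and C5. Humidifying the sample is unlikely to rescue it.

1. Pack the opposite wood in a second rotor. This galactan-poor reference is what lets you remove the overlapping signals.
2. Collect a 2D ¹³C–¹³C CP-PDSD spectrum of each sample at room temperature and 12 kHz spinning. Use a 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition. Set the mixing to 30 ms, so that C4 reports mostly on its own residue. At 400 ms you would also see neighbouring polymers.
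3. Process both alike, with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.
4. Pull slices from both at 78.5 ppm, for 4-linked galactose C4, and at 69.5 ppm, for terminal galactose C4.
5. For each pair, compute difference = compression slice − k × opposite slice. Choose your first k to match the cellulose signal at 89 ppm, then move it up and down. Believe only the peaks that stay put.
6. Read off the shifts, checking that each difference gives a complete galactose pattern. Backbone C1 should be near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm. Expect them to be broad.
7. Verify galactan enrichment on spare material by sugar analysis, immunolabelling or solution-state HSQC.

Please report shifts rather than amounts, because your reference contains some galactan and differs in its other polymers too.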